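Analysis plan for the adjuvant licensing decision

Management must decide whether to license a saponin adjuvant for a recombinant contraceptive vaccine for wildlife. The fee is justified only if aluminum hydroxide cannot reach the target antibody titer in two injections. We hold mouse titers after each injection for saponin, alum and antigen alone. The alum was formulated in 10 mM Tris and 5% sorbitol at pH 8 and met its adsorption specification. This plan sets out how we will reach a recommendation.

The natural first move is to compare the existing alum titers with the target and buy the license if they fall short. However, a shortfall could come from the buffer. Aluminum hydroxide with little salt can adsorb almost all of an antigen and still immunize poorly.

We will first calculate the injected mixture's ionic strength as I = ½Σcz², where c is each ion's concentration and z its charge. The Tris supplies about 5 mM and sorbitol supplies none, against roughly 150 mM in physiological saline.

If this alum already meets the target, we will decline the license. Otherwise, we will defer the decision until alum with 140 mM final NaCl has been run alongside the original alum, saponin and antigen alone. We will confirm adsorption and epitope integrity, fix the aluminum dose, and use three antigen doses covering a hundredfold range. The alum with the strongest antibody responses will be judged against the target, even if it binds somewhat less protein.

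Evidence for the benefit of salt is limited, so we will measure it for our antigen and make no adjustment to the old titers.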